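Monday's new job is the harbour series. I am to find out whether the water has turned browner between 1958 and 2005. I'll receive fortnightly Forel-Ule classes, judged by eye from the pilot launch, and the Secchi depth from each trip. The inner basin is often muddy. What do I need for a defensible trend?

I should first count, year by year, the samples with Secchi depth of 2 m or less and how many reach class 12, after removing off-scale entries. Old records can lack classes 12-21 for years despite turbid water. That might reflect little use of the Ule set or greener water, so a rising line needn't mean browning.

If I find such a stretch, I'll mark where high classes become regular and request equipment records. Unless they settle which sets were used, I'll show fits with and without the whole stretch and call the trend across it unresolved.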